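An electrophysiologist naturally assumes that once a recording pipette is sealed onto a cultured neuron, measurement can begin. Yet placing the pipette launches a calcium wave that leaves some surrounding neurons unusually excitable for minutes. Prompt recordings exaggerate their normal firing.

A microbiologist similarly trusts the saline used to dilute yeast for colony counts. Mutants lacking the sugar trehalose die in it, probably from osmotic shock. Dividing by an untreated control cancels this only if both groups lose the same fraction.

In each case, a supposedly neutral step acts on the cells.

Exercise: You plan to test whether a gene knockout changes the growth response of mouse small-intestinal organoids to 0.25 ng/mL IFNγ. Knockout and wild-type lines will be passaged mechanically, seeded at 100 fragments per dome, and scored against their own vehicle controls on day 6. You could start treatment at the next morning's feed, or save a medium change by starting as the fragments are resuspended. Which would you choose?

Solution: The second schedule overlaps the test with a physical insult, when cells are least likely to behave normally. Fresh fragments resemble the recently disturbed neurons in being temporarily altered. They resemble the yeast in that normalisation offers no assurance, because the damage depends on treatment. These are shared patterns, and the organoid mechanism is unknown.

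Immediate dosing will exaggerate growth inhibition. If one line is more easily injured, you could also mistake its fragility for a difference in growth regulation.

Choose the next morning. This dose impairs establishment within five minutes of disruption, but not after 90 minutes, so 24 hours in cytokine-free medium gives a margin. Count before dosing, refresh after two days, and withdraw IFNγ after four, as five can deplete stem cells. Because the knockout's recovery time is untested, pilot immediate and delayed dosing in it. If delayed dosing also loses organoids, try a longer rest or a lower dose in both lines.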